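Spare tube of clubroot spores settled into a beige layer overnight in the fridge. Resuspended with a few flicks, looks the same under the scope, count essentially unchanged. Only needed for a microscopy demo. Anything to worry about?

No, that's normal. Resting spores are denser than water and settle into a beige layer on standing. With their appearance and count unchanged, they're fine for your demo.

Keep the tube in the fridge and flick it again just before taking a drop, since the spores will keep settling. About 10 µl under a coverslip at 400× works well. They're only around 3 µm across, so use phase contrast or close the condenser diaphragm a little, and give the slide a minute to settle before anyone looks.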